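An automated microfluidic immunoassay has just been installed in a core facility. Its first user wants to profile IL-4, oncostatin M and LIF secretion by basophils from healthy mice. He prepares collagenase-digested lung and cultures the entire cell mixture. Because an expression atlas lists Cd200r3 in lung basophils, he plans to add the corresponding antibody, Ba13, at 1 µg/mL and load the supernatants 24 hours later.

**1. Why might his plan mislead him?**

Despite the transcript, Ba13 can fail to trigger release in lung digests, so functional basophils would look inactive on any instrument.

**2. What should he change?**

He should target FcεRIα with 1 µg/mL MAR-1, which needs no priming, and sample after 3 hours. Waiting a day raises background and misses the LIF increase.

**3. How can he verify this choice?**

Evidence is sparse and inconsistent across labs, so he should run both antibodies against isotypes. IL-4 rising only with MAR-1 points to Ba13 as the problem.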